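A score fed by an incidental trait flatters whichever group has more of that trait.

In dopamine transporter imaging, brains are resized to a template and a fixed number of bright voxels is averaged. Small heads end up with an enlarged target region, so only its brightest core counts and binding is overstated.

In wheat, infrared reflectance can make a leaf's lower face seem wetter than its upper face, although the leaf has just one water content. Structure or composition probably affects the wavelengths that the index compares.

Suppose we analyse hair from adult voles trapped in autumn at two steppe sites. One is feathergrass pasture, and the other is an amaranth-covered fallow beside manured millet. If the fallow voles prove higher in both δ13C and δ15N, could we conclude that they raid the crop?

Again, the groups differ in a second input that could inflate the score.

| Score | Incidental trait | False reading |
|---|---|---|
| Binding | Small head | Healthier |
| Reflectance index | Leaf face | Wetter |
| Hair δ15N | Wild C4 intake | Crop-fed |

The conclusion would be premature. Wild C4 herbs can exceed C3 neighbours by about 2.3‰ in semi-arid northern China, or 1–5‰ by species. Evidence is mixed, and voles are an extrapolation, so measure the offset on local unmanured ground. Multiply it by the difference in C4 intake estimated from δ13C, and subtract that from the δ15N gap. Only a clear surplus suggests manured food.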